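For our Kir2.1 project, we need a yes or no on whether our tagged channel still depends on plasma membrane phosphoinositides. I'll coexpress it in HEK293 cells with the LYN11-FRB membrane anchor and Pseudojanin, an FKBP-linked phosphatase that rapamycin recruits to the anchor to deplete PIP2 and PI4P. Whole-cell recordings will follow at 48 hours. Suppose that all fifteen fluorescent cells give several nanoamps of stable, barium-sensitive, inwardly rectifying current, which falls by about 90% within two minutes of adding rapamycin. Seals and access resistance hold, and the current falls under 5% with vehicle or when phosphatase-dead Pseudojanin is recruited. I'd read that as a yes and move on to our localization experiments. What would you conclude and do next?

What I would be recording is a 90% loss of current, and I want to know whether that could happen without the channel responding to lipid depletion. The current depends on my electrical access to the cell, the driving force, the number of channels at the surface and how often they open.

First, it has to be the tagged channel's current. Several nanoamps with inward rectification and barium sensitivity is far beyond the native background in HEK293 cells, so I accept that. A failing recording could shrink it, but seals and access hold. Dialysis could cause rundown or shift the driving force, but the baseline is stable and vehicle cells lose under 5%.

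Rapamycin might block the channel, or bringing a bulky protein to the membrane might disturb it. The phosphatase-dead control has the same drug and the same recruitment, and its current stays, so the effect needs catalytic activity. Could that activity remove channels from the surface instead of closing them? Losing nine tenths by internalization within two minutes seems unlikely, particularly as PIP2 depletion tends to hinder endocytosis. It would also still be a dependence on phosphoinositides. Closure is much the better reading, given what I know of Kir2.1 needing PIP2 to open.

Pseudojanin depletes both PIP2 and PI4P, so I cannot assign the effect to one of them from this experiment, but my question covers both. Nor can I say that the tag leaves lipid affinity exactly as it was, because strong depletion could shut channels of somewhat different affinities. Again, I only asked whether the dependence remains. The residual tenth could be leak or incomplete depletion and does not alter that answer. Missing plasmids would have produced cells that failed to respond, and all fifteen responded.

I am about as sure as this kind of experiment allows that the answer is yes. The tagged channel still depends on plasma membrane phosphoinositides, and I would move straight on to the localization experiments.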